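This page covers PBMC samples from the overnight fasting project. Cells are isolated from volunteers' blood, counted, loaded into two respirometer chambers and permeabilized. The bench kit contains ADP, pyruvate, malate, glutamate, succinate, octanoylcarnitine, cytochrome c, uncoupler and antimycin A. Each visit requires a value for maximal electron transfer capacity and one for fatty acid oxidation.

1. Keep octanoylcarnitine out of the first chamber. Limited evidence shows that 0.5 mM can decrease uncoupled PBMC respiration, so combining every fuel may understate capacity. You can check this against vehicle on spare cells.
2. Give that chamber pyruvate, malate, ADP, glutamate and succinate, then titrate uncoupler. Report the plateau minus antimycin-resistant consumption as capacity.
3. Give the second chamber ADP, 0.1 mM malate, octanoylcarnitine and finally cytochrome c. Keep it coupled, and withhold other fuels because they would mask fatty acid oxidation.
4. Subtract its low-malate rate from its final rate to isolate fatty acid oxidation.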